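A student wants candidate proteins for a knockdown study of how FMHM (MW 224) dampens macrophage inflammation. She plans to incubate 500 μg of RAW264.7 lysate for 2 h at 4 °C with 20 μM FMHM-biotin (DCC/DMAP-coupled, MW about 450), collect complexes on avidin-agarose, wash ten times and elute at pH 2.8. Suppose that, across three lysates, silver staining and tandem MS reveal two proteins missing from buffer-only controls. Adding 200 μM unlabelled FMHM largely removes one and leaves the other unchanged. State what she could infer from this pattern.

I start with what each comparison tells me. Absence from the buffer-only controls means that both proteins depend on the probe for their recovery, so neither is simply sticking to avidin-agarose. The competition then asks whether they recognise FMHM itself. If free compound occupies the same site, less protein should come down, which is what happens to one of them.

Could that loss be nonspecific? I can imagine 200 μM compound precipitating or broadly modifying proteins. That would have to remove most of one protein while sparing the other, so general damage seems unlikely, provided the solvent is matched.

I also wonder whether the unchanged protein could be a real target that escaped competition. A tenfold excess might fail if binding were weak and far from saturation, or if the conjugate bound much more tightly than its parent. That remains possible, but recognition of the tagged molecule or nonspecific adhesion to probe-coated beads is the simpler explanation.

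Finally, a lysate contains complexes, so the competed protein could be travelling with a binding partner. Ten washes and the lack of another competed protein make that less likely, and it would still be a useful lead.

I would infer that the competed protein is a reproducible candidate for specific association with FMHM and put it first for knockdown. The other is probably probe-related background and deserves low priority. Direct binding needs purified protein to confirm it, while the knockdown will test whether the candidate matters to FMHM's anti-inflammatory effect.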